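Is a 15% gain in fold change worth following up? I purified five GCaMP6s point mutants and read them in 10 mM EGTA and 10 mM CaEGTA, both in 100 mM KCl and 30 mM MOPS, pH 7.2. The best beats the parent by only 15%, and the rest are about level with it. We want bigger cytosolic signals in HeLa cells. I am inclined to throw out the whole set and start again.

Keep them until you have remeasured with magnesium. Your buffers have none, whereas cytosol has about 0.5–1 mM free Mg²⁺. It binds calmodulin and can brighten the calcium-free sensor severalfold without affecting the saturated signal. A single substitution can greatly change this, so your near ties could conceal large differences in either direction.

Read all six proteins at equal concentration, calcium-free and saturated, each with and without 1 mM free Mg²⁺, allowing for chelation by EGTA. Rank them by R = Fsaturated/Fcalcium-free with magnesium, and see whether the order survives from 0.5 to 2 mM.

For the leaders, fit Kd and the Hill coefficient n with magnesium present. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Compare saturated brightness too, as a wide range can belong to a dim protein.

This effect has been characterized in only a few GCaMPs, so confirm your pick against the parent in HeLa cells with histamine and ionomycin.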